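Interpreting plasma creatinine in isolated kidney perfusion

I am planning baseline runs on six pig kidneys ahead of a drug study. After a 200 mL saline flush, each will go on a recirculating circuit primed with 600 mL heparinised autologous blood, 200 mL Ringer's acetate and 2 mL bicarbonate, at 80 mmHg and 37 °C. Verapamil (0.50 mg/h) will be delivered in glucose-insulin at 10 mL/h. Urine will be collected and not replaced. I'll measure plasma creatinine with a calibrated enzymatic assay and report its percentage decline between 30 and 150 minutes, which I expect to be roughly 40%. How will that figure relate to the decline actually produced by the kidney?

In a recirculating circuit with essentially no creatinine production, the concentration falls when the kidney excretes urine richer in creatinine than plasma, or when creatinine-free fluid is added. The Ringer's acetate and any retained flush will have largely mixed in by 30 minutes, so they mainly set your starting value.

That leaves the verapamil infusion as a source of dilution. It adds 20 mL between your samples to roughly 600 mL of plasma, or about 700 mL of water if you include the red cells, diluting creatinine by roughly 3%. If 60% of the starting concentration remains, about 62% would have remained without it. Unreplaced urine shrinks the pool and increases this effect a little, but even losing a few hundred millilitres would add only about another percentage point. The infusion would need to be several times faster to explain much of the fall.

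Your figure will therefore closely reflect the decline produced by the kidney. A measured 40% corresponds to roughly 37–38% from renal function, and you can report it as planned.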